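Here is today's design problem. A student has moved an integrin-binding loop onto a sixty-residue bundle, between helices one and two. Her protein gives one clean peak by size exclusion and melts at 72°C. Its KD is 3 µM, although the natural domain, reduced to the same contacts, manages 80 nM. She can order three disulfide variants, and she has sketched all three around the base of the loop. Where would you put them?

I would spread them out: one at the graft junction, one from the loop to helix three, and one joining the far ends of helices one and two. Think of chopsticks, where your grip positions the distant tips. Her helices may be folded yet misaligned, and a melting curve cannot tell her that. So the remote bond could buy more than tenfold in affinity and outdo both local ones. That mechanism is inferred from sparse evidence, and the remote bond won't always win. She should measure binding for all three alongside the parent.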